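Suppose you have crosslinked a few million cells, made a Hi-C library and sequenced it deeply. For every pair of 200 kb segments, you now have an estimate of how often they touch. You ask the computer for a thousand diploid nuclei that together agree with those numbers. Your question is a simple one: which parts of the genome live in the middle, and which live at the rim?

Your instinct will be to throw out contacts between chromosomes that happen less than one percent of the time. But think how many partners each segment has on other chromosomes. All those occasional tugs add up, and they put the segment in its place. Even a threshold of 0.008 loses too many.

So give interchromosomal contacts their own threshold, and take it down to about 0.002. Multiply by a thousand, and you get two nuclei per contact. Does that feel too few to bother with? For any one contact it might be, but you would be discarding an enormous crowd of them.

Work downward in stages, assigning contacts to nuclei and adjusting coordinates in turn until each stage settles. Don't be reassured by satisfied restraints, which cannot tell you what you left out. Run it again, and see whether the last threshold change moves the radial profiles more than rerunning does. If so, the threshold still matters.

Finally, this number comes from idealized simulations, so check your positions against microscopy or DamID that you never fitted.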